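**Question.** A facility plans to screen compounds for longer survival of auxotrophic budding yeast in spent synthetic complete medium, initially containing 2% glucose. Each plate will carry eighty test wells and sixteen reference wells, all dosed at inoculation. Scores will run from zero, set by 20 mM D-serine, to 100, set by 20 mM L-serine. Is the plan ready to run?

**Model answer.** The scale's origin is defined by a treated sample. Any activity in such a standard is taken away from everything measured against it, just as bare steel can deplete virus and make an antiviral coating seem ineffective.

Here D-serine would set zero too high, so modestly protective compounds would appear useless or harmful.

The plan needs revising. D-serine has no effect at 5 mM, but at 10–30 mM it extends lifespan, less than L-serine and by an unknown mechanism, despite not replacing it nutritionally or changing pH at 10 mM. Set zero with serine-unsupplemented solvent wells, checked against untreated wells. Pilot both isomers across 5–30 mM in these plates, and retain D-serine as a negative control only at a dose where it matches untreated.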